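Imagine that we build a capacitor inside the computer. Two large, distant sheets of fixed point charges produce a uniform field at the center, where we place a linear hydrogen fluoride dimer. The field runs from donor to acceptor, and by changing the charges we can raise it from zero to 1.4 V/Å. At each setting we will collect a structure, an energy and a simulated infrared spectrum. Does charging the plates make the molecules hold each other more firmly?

It does, once the field passes roughly 0.5 V/Å. The molecules feel a static, uniform field, however we choose to make it. Yet their separation will hardly move over our whole range, so a ruler would tell us that nothing had happened.

We need the cost of separating them while they remain between the plates. At every setting, optimize the pair. Then put one molecule alone in the same charged capacitor, align its dipole with the field, and optimize it too. Remove the plates' own energy from each total if your program includes it. Now calculate D(F) = 2E_HF(F) − E_dimer(F).

Why leave the plates charged for the lone molecule? The field stabilizes it as well, and discharging them would make that stabilization look like hydrogen bonding.

Our spectrum plays a supporting part. Around 0.5 V/Å, the donor stretch already moves to the red while binding scarcely changes. Subtract the lone molecule's shift and compare what remains with the energies. Then answer our question by plotting D against the field between the plates.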